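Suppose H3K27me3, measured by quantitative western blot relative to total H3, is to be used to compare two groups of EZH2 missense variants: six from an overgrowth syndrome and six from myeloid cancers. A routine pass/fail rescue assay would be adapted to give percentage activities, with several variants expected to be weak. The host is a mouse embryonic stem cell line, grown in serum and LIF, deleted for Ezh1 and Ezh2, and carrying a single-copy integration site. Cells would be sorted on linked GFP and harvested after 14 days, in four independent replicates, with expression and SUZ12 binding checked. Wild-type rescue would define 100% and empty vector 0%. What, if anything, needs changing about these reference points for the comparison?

A pass/fail rescue needs only well-separated controls. A percentage scale also needs a true floor, a reproducible upper reference and a proportional signal between them.

The floor would be compromised if another enzyme supplied H3K27me3, or if variants could inhibit endogenous PRC2 and fall below the empty vector. Deleting both Ezh1 and Ezh2 removes both possibilities, so empty vector represents assay background.

The upper reference requires that wild-type EZH2 can restore a mark that has been completely lost. Although existing H3K27me3 stimulates PRC2, recruitment to CpG islands does not require it, so methylation can begin afresh. PRC2-null cells also self-renew in serum and LIF, so weak variants should remain in a host comparable to the rescued one. Fourteen days spans many divisions, allowing levels to approach a steady state. Single-copy integration, GFP sorting and the expression check address dosage, while SUZ12 binding identifies assembly defects.

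Cellular H3K27me3 need not be proportional to catalytic rate, and mild defects may be compressed near wild type. The percentages therefore describe the mark restored in cells. That meaning is the same for both groups, and weak variants lie far from the ceiling where compression matters.

At the low end, the concern is distinguishing weak activity from none. A quantitative blot normalized to H3, a genetically null baseline and four independent replicates provide the means to estimate that limit. Variants indistinguishable from empty vector cannot be ranked against each other, but still count as severely impaired in the group comparison. A catalytically dead control would be expected to reproduce the same zero.

Neither reference point needs changing. The comparison should proceed with wild-type rescue as 100% and empty vector as 0%.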